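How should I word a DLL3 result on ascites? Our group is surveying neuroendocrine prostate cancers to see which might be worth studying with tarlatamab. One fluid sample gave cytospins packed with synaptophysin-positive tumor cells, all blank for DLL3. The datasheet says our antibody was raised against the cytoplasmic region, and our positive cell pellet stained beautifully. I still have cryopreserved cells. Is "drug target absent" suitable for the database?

Enter "cytoplasmic epitope not detected" and leave drug binding as undetermined. Your antibody and tarlatamab recognize opposite sides of the membrane. A tumor that splices the tail differently could be blank on every cytospin and still display the part the drug needs. Your pellet shows that the reagents worked, but says nothing about splicing in this patient.

Thaw a vial and divide it. Stain intact cells from one half with a validated extracellular DLL3 antibody, ideally matched to tarlatamab's site, and include similarly frozen positive and negative controls. Use the other half for RT-PCR across the tail-encoding region, and sequence the products alongside those from your positive line. An overall expression value would hide the difference between isoforms.

If the surface stains and the tail is spliced differently, the cytospin was probably falsely negative. If neither domain stains and RNA is scarce, record low expression in this fluid. The concern comes from sparse lung cancer evidence, and its frequency in prostate tumors is unknown, so let your own checks guide the entry.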